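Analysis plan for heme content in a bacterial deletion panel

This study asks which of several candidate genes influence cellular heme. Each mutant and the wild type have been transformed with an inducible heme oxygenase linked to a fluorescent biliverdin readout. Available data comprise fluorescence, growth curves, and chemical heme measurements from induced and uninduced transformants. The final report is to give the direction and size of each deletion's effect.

The natural first analysis would accept any fluorescence deficit that is chemically confirmed, persists without inducer and accompanies normal growth. We will not use that rule. All those observations involve a heme-consuming construct that may be active uninduced, so an accepted deficit could conceal an increase caused by the deletion alone.

We will add empty-vector strains and grow all three conditions concurrently, matching medium, heme supply and harvest time. The primary outcome will be R, the mutant-to-wild-type ratio of chemically measured heme per unit biomass, in empty-vector cells. Pyridine hemochrome and porphyrin fluorescence, corrected with an unheated blank, must agree in direction. Otherwise, the result will be classed as unresolved.

The secondary outcome will be log(R with sensor) − log(R with empty vector), with a confidence interval from biological replicates. Intervals excluding zero will indicate construct dependence. Blots for tagged oxygenase will assess uninduced expression.

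Reversal is sparsely documented, so we will check each mutant and apply no general correction. Mutants lacking empty-vector data will receive no conclusion about the deletion itself.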